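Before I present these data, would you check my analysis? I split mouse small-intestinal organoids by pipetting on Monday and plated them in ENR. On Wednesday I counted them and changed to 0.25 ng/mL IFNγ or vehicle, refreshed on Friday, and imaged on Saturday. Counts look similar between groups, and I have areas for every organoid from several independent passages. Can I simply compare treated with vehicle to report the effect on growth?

Your fragments spent two days in plain ENR before seeing IFNγ. This dose reduces establishment when it reaches freshly disrupted tissue, but about 90 minutes of recovery avoids that, and you were well beyond it. Your three-day exposure also falls short of the five days that can deplete stem cells.

Go ahead with the ordinary comparison. Summarize area per well, divide treated by vehicle within each passage, and use the independent passages as replicates. Report the area ratio as the growth effect, and the similar counts as showing no evident change in survival.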